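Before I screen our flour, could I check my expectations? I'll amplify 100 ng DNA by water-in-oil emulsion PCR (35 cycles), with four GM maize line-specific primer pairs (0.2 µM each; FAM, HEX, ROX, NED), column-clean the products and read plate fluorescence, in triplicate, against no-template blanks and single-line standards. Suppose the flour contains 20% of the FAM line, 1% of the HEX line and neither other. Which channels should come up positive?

A missed HEX line despite good single-line standards could arise if the abundant FAM target consumed shared reagents. However, 100 ng of maize DNA holds roughly 37,000 haploid genomes, giving several thousand FAM targets and a few hundred HEX targets. Spread among millions of droplets or more, these almost never share a compartment. Each amplifies with its own reagents, and primer interactions are likewise confined. Competition would require extensive emulsion breakdown, which is unlikely with a sound preparation.

Compartments also limit yield, so a few hundred occupied droplets will give a small signal. A concentrated HEX standard could look fine while 1% falls below the reader's limit. The standards should therefore include that level.

A false positive could come from spectral overlap, particularly FAM into HEX and HEX into NED, which no-template blanks cannot show. With a twentyfold excess, a few percent of FAM spillover could rival the true HEX signal. The planned single-line standards measure this directly when read in all four channels, allowing subtraction.

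FAM and HEX should come up positive, with FAM strong and HEX much weaker, provided the 1% standard clears the blank. ROX and NED should be negative after spillover correction.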